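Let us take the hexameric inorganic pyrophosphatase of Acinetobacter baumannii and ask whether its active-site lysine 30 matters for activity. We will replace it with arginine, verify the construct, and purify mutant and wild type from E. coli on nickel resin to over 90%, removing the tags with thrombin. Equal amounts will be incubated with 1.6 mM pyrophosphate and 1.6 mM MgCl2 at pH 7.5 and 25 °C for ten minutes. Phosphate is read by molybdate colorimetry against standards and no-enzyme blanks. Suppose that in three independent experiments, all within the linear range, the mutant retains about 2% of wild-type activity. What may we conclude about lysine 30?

A fiftyfold loss is large, so I first wonder whether the mutant could simply be misfolded. For that to explain the result, about 98% of the protein would have to be inactive while remaining soluble through nickel purification and thrombin treatment. Lysine to arginine keeps the charge, and this side chain lines a solvent-accessible pocket in a robust fold. Gross misfolding therefore seems unlikely. A local disturbance is much easier to picture, because basic residues in these enzymes position pyrophosphate, and arginine's larger guanidinium group would change those contacts. Circular dichroism or gel filtration would add support, but my reading does not hang on them.

Next I consider where the remaining activity comes from. E. coli has its own very active pyrophosphatase, which neither 90% purity nor a no-enzyme blank excludes. It would need to make up roughly 2% of the preparation, assuming similar specific activity, to supply the whole signal. Nickel purification should remove most of it, although some could carry over, perhaps in mixed hexamers. Any contamination would make the true defect larger, so it cannot undo the main finding.

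I also notice that there is only one substrate and magnesium concentration. Weaker binding, slower chemistry or a shifted pH or metal requirement could each lower the rate. That limits what I can say about mechanism, but each would still mean that the residue matters.

I would conclude that lysine 30 is important for pyrophosphate hydrolysis and that arginine substitutes poorly, lowering activity about fiftyfold under these conditions. Positive charge alone is evidently insufficient, and the likeliest explanation is that lysine's particular geometry is needed in the active site. Assigning the defect to binding or turnover would take substrate and magnesium titrations.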